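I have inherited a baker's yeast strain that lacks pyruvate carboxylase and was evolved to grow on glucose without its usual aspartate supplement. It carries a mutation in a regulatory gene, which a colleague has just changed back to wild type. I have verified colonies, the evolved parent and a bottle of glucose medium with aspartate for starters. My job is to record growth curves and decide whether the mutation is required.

A growth curve reports whichever cells grow, even if they began as a tiny minority. My revertant keeps its other adaptations, so one new mutation might let it use glucose well again. Glucose plus aspartate could enrich such suppressors before I measure anything, making a required mutation look dispensable.

Above all, I need starters without glucose. Galactose plus aspartate feeds the same side of the block, but it might reward the same bypass. The approach has support from only one bacterial background, so I will compare several substitutes and keep whichever supports both strains, preserves the parent's phenotype and gives the least escape.

I will keep glucose out of plates and stocks, passage little, and start eight cultures from separate colonies, treating the parent alike. After three carbon-free washes, each goes into glucose with and without aspartate, and I will plot each separately for at least five days.

Viable revertants that stay flat beside a growing parent support necessity. If any grow, I will sequence the whole gene, then retest isolates and sequence genomes if it is unchanged. Uniform growth without new mutations would suggest dispensability.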